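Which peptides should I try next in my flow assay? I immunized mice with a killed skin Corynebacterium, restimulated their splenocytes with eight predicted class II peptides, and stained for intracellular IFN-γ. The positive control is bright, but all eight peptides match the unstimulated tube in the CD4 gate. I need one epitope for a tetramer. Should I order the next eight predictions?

Retest these eight first. Whole bacteria may prime too few cells per epitope to clear a cytometer's background. Expand those cells by immunizing separate groups with each peptide in adjuvant. Then restimulate with peptide and, separately, with killed Corynebacterium, allowing time for processing before you block secretion. Subtract unstimulated values, and require both responses to exceed those of adjuvant-only mice. The bacterial tube supplies your evidence of natural presentation, which peptide recall cannot give. Support for this design is narrow, so confirm the tetramer in colonized versus sham-treated mice.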